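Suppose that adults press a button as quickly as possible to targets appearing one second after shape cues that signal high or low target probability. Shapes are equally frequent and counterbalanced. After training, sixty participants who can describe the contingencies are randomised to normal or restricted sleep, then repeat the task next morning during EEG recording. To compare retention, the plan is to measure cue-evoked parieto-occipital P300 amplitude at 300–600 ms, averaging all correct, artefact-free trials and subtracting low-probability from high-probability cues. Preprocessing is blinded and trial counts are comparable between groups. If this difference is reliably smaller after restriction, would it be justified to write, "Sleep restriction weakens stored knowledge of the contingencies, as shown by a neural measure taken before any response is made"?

The claim requires that a smaller P300 difference reflect weaker stored knowledge rather than some other consequence of restricted sleep. Equal frequencies and counterbalancing dispose of shape rarity and identity. Randomisation guards against differences in initial learning, while blinding and comparable trial counts address biased processing and unequal averaging.

The measurement window closes 400 ms before the target, so it excludes the target-triggered button press. However, a cue does more than retrieve a memory. It also prompts the participant to attend and prepare, and P300 amplitude depends on that engagement. A measure taken before the response therefore still reflects how knowledge is being used, although evidence that the cue-P300 difference follows trial-by-trial use is mixed across laboratories.

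Sleep restriction likewise has two possible effects. It may disrupt overnight consolidation, but it also leaves participants sleepy during the recording. Subtracting low-probability from high-probability cues removes the effect of sleepiness only if it lowers both amplitudes by the same amount. For illustration, rested amplitudes of 10 and 6 µV differ by 4 µV. If reduced attention scales both by 0.7, the difference becomes 2.8 µV with memory unchanged. Tired participants might also know perfectly well which shape predicts the target, yet invest less effort in anticipating it.

Keeping only correct trials does not resolve this, because a target can be detected without using the cue. Nor does describing the contingencies before randomisation establish what remains the next morning. Weakened knowledge and weakened use of intact knowledge thus predict the same result. A claim about storage would need further evidence, such as a retention test after recovery sleep, once alertness is comparable.

The proposed sentence is therefore not justified. The supported wording is, "Sleep restriction reduced the P300 difference between high- and low-probability cues the next morning, which may reflect altered retention or altered use of the learned contingencies."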